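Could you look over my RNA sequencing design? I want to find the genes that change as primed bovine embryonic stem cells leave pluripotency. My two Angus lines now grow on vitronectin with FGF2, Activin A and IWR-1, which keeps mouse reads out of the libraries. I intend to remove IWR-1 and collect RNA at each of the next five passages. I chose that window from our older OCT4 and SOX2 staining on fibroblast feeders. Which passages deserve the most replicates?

A withdrawal time course reflects the whole culture, including whatever the feeders secrete. IWR-1 is needed on feeders, probably because they supply WNT, though this is an inference. In your present medium, expect OCT4 and SOX2 to last four passages or more without it. You could therefore sequence the entire series and capture no exit from pluripotency.

I would run a staining pilot before allocating replicates.

1. Divide each line among no compound, IWR-1 at 2.5 µM, the WNT agonist CHIR99021 at 3 µM, and the combination. Hold FGF2 and Activin A at 20 ng/mL each.
2. Repeat your old feeder withdrawal in parallel to confirm that you can detect marker loss.
3. Record growth and both markers through four to five passages.
4. If only the agonist alone removes the markers on vitronectin, concentrate your replicates around that decline. Sequence the combination as a protected control, and describe the process as WNT-induced exit.

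Findings differ between labs, so let the pilot decide. Should simple withdrawal cause loss, investigate feeder carryover and endogenous WNT before making libraries.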